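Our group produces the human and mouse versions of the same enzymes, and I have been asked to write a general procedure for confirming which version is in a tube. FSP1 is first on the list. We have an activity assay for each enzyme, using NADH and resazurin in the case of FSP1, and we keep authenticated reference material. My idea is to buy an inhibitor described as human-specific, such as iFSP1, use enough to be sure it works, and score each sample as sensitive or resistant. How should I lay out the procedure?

Begin by measuring a full inhibition curve for both reference enzymes in the very assay you will use for release. The test dose and the pass limits both follow from those curves. A catalog's claim of specificity often comes from cell experiments, and the purified enzymes may differ only moderately.

FSP1 illustrates the difficulty. Although iFSP1 spares rodent cells, it takes only about 13 μM to halve the activity of purified mouse protein with NADH and resazurin, compared with about 0.33 μM for human protein. A generous dose such as 30 μM leaves some 30% and 1%, respectively. You would score both as sensitive and reject correct mouse material.

For the curves, lock the substrate concentrations, because they can affect IC50. With iFSP1, cover approximately 0.01–100 μM, provided it remains in solution. Take away the no-enzyme background and divide by the rate with solvent alone. Then fit the fraction remaining to 1/[1 + ([I]/IC50)^h]. A Hill slope h of 1 is fine for planning, but estimate it from your data.

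Specify the routine dose as the square root of the product of the two IC50 values. For iFSP1, that should be close to 2 μM, leaving human enzyme mostly inhibited, at about 14% activity, and mouse enzyme mostly active, at about 86%.

Replace "sensitive or resistant" with two numerical ranges. Obtain them from several independent runs with both references on each plate, and adopt the test only if they are distinct. Have the procedure send borderline samples for a full titration or intact mass analysis.

Apply the same calibration to any control compound said to inhibit both species, since similar binding does not ensure similar inhibition.

The FSP1 numbers have limited support, coming from one laboratory. Use them as a starting point, and repeat your own curves whenever the construct or electron acceptor changes.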